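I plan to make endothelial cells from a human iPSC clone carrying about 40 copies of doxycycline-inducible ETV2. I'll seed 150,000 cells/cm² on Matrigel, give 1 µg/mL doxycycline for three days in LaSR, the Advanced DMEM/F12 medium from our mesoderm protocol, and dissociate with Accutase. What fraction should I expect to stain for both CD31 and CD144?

Before offering a number, I'd point out that you are borrowing a medium from a different route to the same cell type. A recipe that suits cells passing through their developmental stages need not suit cells pushed there by a transcription factor. The factor still acts on cells that respond to their surroundings, so the medium can change what share of the final culture has converted.

Your borrowed recipe is LaSR, and with direct ETV2 induction it can leave only about a third of the cells double-positive. Seeing that, you might decide that the transgene was silenced and discard a good clone.

Plain, insulin-free DMEM/F12 can give over 90%, and even mTeSR gives about 80%. Nobody knows why. Adding insulin alone lowers purity, and Advanced DMEM/F12 contains it, but so does mTeSR. Results also differ between labs, so check the ranking on your clone by flow cytometry on day 3, keeping one LaSR well for comparison.

For the other wells, keep your seeding density, which should give a nearly confluent layer overnight in mTeSR with ROCK inhibitor. Then switch to DMEM/F12 with nothing added but the doxycycline. Cell numbers will fall over the three days, and you should let them. Recover the yield by replating at about 30,000 cells/cm² on collagen IV, in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.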